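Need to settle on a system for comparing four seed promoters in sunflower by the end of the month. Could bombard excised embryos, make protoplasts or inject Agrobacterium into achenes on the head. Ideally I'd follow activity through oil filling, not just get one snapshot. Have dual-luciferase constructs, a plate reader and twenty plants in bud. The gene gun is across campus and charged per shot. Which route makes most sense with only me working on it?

I'd inject Agrobacterium into achenes on the head. It's cheap, manageable alone and keeps the embryos filling normally. Expression fades, so build your time course from separate injections at about 12, 18, 24 and 30 days after flowering, harvesting each three or four days later. With plants still in bud, expect the full series to run past this month.

Check that your constructs are binary vectors, ideally with an intron in the luciferase to exclude bacterial signal. Start at OD600 0.5 in 10 mM MES, 10 mM magnesium chloride and 150 µM acetosyringone, injecting a few microlitres. Put all four promoters and a promoterless control on each of five or six heads, pooling about five embryos per sample. Mark when each ring flowers, since the outer achenes are days older than the inner ones.

Delivery to the embryo is the main uncertainty, so pilot a constitutive reporter on your earliest head. Remove the hull and seed coat before assaying, as they could supply all your signal.

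If embryos barely read above background, try vacuum infiltrating excised, nicked ones. Bombardment is the dependable fallback, and you can limit costs with several embryos per shot at two stages. I'd skip protoplasts, which are awkward to prepare from oily tissue and may lose their seed programme.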